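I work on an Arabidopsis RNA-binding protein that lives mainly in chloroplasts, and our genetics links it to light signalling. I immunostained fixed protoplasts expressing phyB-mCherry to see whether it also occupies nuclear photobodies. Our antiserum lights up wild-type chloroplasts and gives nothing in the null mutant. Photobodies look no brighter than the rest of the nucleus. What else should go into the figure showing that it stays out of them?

The figure needs photobodies that visibly contain your protein, stained with your antiserum. The mutant establishes specificity, but even a specific antibody can fail inside a nuclear body. Staining phyB would address penetration alone.

Build a GFP fusion without the chloroplast transit peptide, so that it can reach the nucleus, and keep the immunogen region. Transfect it with and without phyB-mCherry. Process these protoplasts beside your originals with a far-red secondary, taking care to exclude chlorophyll fluorescence.

Pick bodies by GFP and compute (body − background) / (adjacent nucleoplasm − background) for fusion and antiserum. Make sure diffuse fusion stains, sample faint cells too, and expose native protein separately.

Should the antiserum mirror GFP in photobodies, you can claim no detectable enrichment. Should it miss them, leave the question open and consider other fixation conditions or tagging the gene. If the fusion never arrives, detection there is untested. Its arrival would not prove that native protein goes there.

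Support for this concern is limited and comes from animal cells, so your control is what counts.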